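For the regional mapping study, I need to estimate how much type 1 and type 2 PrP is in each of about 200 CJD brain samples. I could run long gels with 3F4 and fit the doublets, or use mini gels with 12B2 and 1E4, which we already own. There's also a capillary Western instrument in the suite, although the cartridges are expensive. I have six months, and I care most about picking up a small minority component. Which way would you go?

I'd use paired mini gels with 12B2 and 1E4. A minor component is easier to detect with a selective antibody than as a shoulder on a 3F4 doublet. Allow a month for validation, three for roughly 100 blots including duplicates, and two for repeats.

1. Establish stringent digestion first, because 12B2 detects incompletely trimmed type 2 as apparent type 1. Conversely, very mildly digested type 1 may show a 19 kDa band with 1E4, so count that band as type 2 only if it persists as PK rises. Titrate PK from about 100 to 1,000 µg/ml at pH 8 for an hour at 37 °C, choosing a dose that clears intermediates but preserves your type 1 reference.
2. Measure cross-reactivity on the purest references you have, since 1E4 prefers type 2 but also sees type 1.
3. Mix those references to give 0, 1, 2.5, 5, 10, 25 and 50% of each type, matched by 3F4 signal, to set detection limits.
4. Split each digest between both blots, and quantify unsaturated unglycosylated bands against standards on every gel. Raw signals from different antibodies aren't comparable.
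5. Randomise regions across gels so batch effects don't look like anatomy.

Use long 3F4 gels to check about 20 samples, as they work best for fairly balanced mixtures, and confirm borderline positives with a fresh PK series. The capillary system is worth considering only if tissue is scarce, it resolves your mixtures and it's approved for prions.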